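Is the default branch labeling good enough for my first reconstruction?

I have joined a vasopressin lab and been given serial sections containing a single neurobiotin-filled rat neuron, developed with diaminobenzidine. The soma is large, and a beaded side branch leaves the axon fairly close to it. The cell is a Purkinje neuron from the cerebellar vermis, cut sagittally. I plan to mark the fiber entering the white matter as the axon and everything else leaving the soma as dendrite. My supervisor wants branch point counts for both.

Yes, go ahead. You may hear labmates warn against that shortcut, and for their magnocellular vasopressin cells they have reason to. Those neurons can have more than one axon-like process emerging at or near the cell body, so picking just one inflates the dendrite count and can hide projections within the brain. But you have a Purkinje cell, which normally has a single axon and an unmistakable dendritic fan.

Start at the base of the soma and trace the axon through the granular layer into the white matter. The beaded side branch fits an ordinary recurrent collateral. It comes off the axon, so its forks belong in your axonal count, and it adds no new origin.

Next, trace the fan through the molecular layer, scoring each fork once and leaving out spines. Line up adjacent sections carefully so that you don't count a cut branch twice. Give your supervisor the two totals, with a note of where the axon faded or left your sections.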